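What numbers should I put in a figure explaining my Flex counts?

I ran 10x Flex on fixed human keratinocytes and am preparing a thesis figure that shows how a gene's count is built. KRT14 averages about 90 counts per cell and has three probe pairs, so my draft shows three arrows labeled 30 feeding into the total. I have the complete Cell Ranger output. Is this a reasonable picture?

Use measured values, because an even split could be far from the truth. Probes for one gene can differ more than a hundredfold, and one may supply nearly the whole count, even for an abundant transcript.

Open the raw probe-by-barcode matrix, keep the real cells, and pool your conditions. Calculate each probe's mean, including zeros. Label each arrow with that mean and its share, which is the probe mean divided by the sum of the three means. Check that the leading probe marks basal-like cells, since a strong signal could be off-target.

If your thesis also compares KRT14 with other genes, remember that one working probe can give about a third of the total that three would. Calculate r = probe mean / highest probe mean for that gene, and consider dropping probes below 0.2, trying 0.1 and 0.3 as well. Average the retained counts in each cell, then normalize. This has not been shown to improve accuracy, so present it beside the default sums.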